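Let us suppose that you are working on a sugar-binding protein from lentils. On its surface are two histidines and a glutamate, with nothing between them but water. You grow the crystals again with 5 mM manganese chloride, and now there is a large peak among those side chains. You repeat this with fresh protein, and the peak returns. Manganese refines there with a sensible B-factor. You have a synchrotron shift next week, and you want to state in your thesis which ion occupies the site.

Most of you would check the manganese edge and stop. But a site that is half zinc still jumps about threefold there. Zinc generally binds these ligands more tightly, and it comes from tubes, reagents and the protein itself. It can even dominate a site that fills only when you add manganese. How often is uncertain, so test your own crystal.

Record emission spectra at about 12 keV, with and without the salt, to list candidates. Scan their edges, always including zinc. On one crystal, collect low-dose anomalous data at 6.50 and 6.60 keV for manganese, at 9.60 and 9.70 for zinc, and around any other candidate's edge.

Make maps with common phases and resolution. Divide each site peak by the mean sulfur peak, then multiply by sulfur's f″, which is 0.8 for the lower pair and 0.4 for the upper. Each jump, divided by 3.4 electrons, gives that metal's rough occupancy.

Two jumps mean a mixed site. Write "manganese" alone only when adequate data show no jump for its competitors.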